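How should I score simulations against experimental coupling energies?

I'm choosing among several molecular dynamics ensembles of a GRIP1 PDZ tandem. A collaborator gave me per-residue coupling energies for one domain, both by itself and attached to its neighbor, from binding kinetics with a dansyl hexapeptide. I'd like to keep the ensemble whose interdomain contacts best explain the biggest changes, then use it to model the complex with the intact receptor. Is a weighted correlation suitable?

Each of those energies comes from four binding experiments: the unmutated pair (w), altered protein (p), altered peptide (l) and both together (pl). Their dissociation constants give RT ln[(Kp × Kl)/(Kw × Kpl)], which is negative when the combined loss of binding exceeds additivity. Confirm your collaborator's sign convention. All four complexes contain a hexapeptide and dansyl, so the number describes them too.

That matters more than your scoring function. With a longer peptide of much the same affinity, prominent distal couplings can drop out and the lone and tandem maps can converge. Recurrence at another peptide position does not exclude this. You could select contacts to explain something the receptor complex lacks.

Ask for the influential cycles, plus a few near zero, to be repeated in both constructs with a natively extended tail. Calculate tandem minus lone-domain coupling for each ligand and propagate the errors. Score interdomain explanations against differences that persist, disregarding those below roughly 0.2–0.3 kcal/mol. Compare the ligand-specific ones only with simulations containing that ligand and label.

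How widespread this behavior is remains unknown. Without the extra measurements, describe your ensemble as fitted to dansyl-hexapeptide data and treat the receptor model as untested.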